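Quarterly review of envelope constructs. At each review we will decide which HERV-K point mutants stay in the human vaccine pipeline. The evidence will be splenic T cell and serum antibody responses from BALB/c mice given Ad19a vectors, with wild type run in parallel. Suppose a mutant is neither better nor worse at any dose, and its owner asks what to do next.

1. Keep the mutant active until it has faced wild type as mRNA or adjuvanted protein. A HERV-K mutant that ties across Ad19a doses in mice can induce stronger responses in those formats.

2. Prime and boost about ten mice per construct with 1.5 µg mRNA in lipid nanoparticles, intramuscularly, 50 µL per hind leg. We choose mRNA because it can reveal both T cell and antibody advantages.

3. Measure ELISA titres and, after 5 hours with peptide, IFN-γ/TNF-α double-positive splenic T cells. Compare within mRNA, because responses run lower than with adenovirus.

4. Test both existing vectors and empty vector in donor-matched human monocyte-derived dendritic cells, starting at a multiplicity of infection of 50. Record surface antigen and viability at 48 hours, because vectors that tie in mice can behave differently in human cells.

5. Record each result with its format, since an mRNA advantage does not establish an adenoviral one. At this review, enter the mutant as "retained, mRNA comparison pending" and order both mRNAs.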